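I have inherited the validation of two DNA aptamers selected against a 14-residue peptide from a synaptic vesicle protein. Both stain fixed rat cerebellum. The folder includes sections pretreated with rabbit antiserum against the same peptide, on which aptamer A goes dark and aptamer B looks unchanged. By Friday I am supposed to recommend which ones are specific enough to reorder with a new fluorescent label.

I cannot reject B yet. An epitope may be only seven or eight residues long, so the rabbit could have ignored the stretch that B recognises.

My key question is whether B binds peptide that those antibodies are already holding. I will capture them on protein A beads, wash, and split the beads, giving only one half 3 µM peptide for an hour. After three washes, both halves get 1 µM B for an hour. A runs in parallel as my negative control. Three more washes, elution in 0.15 M NaOH and neutralisation with equimolar HCl prepare the replicates for real-time PCR against a standard curve. Enrichment is copies with peptide over copies without. If B is enriched and A stays near background, two sites are likely.

That would not identify what B sees in cerebellum. I will therefore premix 250 nM B with 12.5 µM recombinant target and leave both on during staining. B should fade, whereas an aptamer against an unrelated protein should not. If a pull-down and immunoblot also agree, I will reorder both, noting that additional targets remain possible.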